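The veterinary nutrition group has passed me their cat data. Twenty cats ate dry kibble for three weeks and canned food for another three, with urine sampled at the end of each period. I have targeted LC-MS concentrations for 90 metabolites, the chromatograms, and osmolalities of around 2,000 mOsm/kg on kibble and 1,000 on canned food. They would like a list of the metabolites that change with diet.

Canned food halves the osmolality, so dividing by it would double any fixed background or substituted constant, and I'd mistake that for metabolism. I need to vet the raw values first.

I'll inspect peaks in the most dilute specimens and count results under the quantification limit for each diet, setting aside broadly unmeasurable compounds and censoring nondetects. Then I'll chart log concentration against log osmolality, including within each diet, where a true diet effect can't flatten the line. Compounds with slopes close to one get divided. Those that sit flat get a separate, undivided analysis.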